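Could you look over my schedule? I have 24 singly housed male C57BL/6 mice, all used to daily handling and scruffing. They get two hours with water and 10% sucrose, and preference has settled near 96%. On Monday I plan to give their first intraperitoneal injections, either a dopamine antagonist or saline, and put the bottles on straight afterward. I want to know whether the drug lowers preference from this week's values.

Move the drug day back about two weeks. Even in well-handled mice, an unfamiliar saline injection can raise water intake while sucrose intake barely changes. Preference is 100 × sucrose / (sucrose + water), so half a milliliter of extra water can cost around twenty points, which would look like your predicted effect.

1. Record three or four uninjected sessions, logging each fluid separately and subtracting empty-cage drip.
2. Inject saline immediately before the session every day until dosing. Skip no days, because the response can persist with alternate-day injections.
3. Proceed once water intake and preference lie within their uninjected ranges for three consecutive injected sessions. This cutoff is sensible but unvalidated. Keep going if water stays high, however steady sucrose looks.
4. Use those last saline sessions as the baseline, and retain your saline group on the drug day.
5. Examine both volumes before the ratio. If water rises in both groups, habituate further and retest.

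The evidence for this schedule is limited, so let your first saline sessions show how strongly your mice respond.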